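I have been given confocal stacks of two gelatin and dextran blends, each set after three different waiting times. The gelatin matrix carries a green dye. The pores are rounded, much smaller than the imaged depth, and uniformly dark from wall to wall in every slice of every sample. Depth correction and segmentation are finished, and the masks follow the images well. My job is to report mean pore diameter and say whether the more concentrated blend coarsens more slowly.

The standard choice is local thickness from a distance transform of the pores. Is there any reason to avoid it? It reads too small when coarsening strands labelled matrix droplets inside pores, since each droplet acts as a wall. If that happened in just one blend, it could pass for slower growth. But these pores are dark right across, in every sample, so there is nothing to reassign. I will use the masks as they are, report mean local thickness as the volume-weighted diameter, and compare the two curves directly.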